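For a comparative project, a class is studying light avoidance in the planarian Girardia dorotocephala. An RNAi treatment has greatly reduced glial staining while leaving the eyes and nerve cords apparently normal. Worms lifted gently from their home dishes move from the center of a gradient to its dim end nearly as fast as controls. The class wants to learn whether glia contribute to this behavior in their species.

Question 1. Why is it too early to answer no?

Only rested worms were examined. Glia-depleted planarians can perform well until prolonged stimulation leaves them slow to find the dark, or unable to. A momentary vibration cannot be assumed to do the same.

Question 2. What experiment should come next?

Record both groups for five minutes, subject them to continuous shaking and light, and immediately record them again. Start with 20 minutes at 50 to 100 rpm, 25 to 30 centimeters below an LED lamp, at a steady water temperature. These settings rest on little evidence and may not suit this species, so first adjust them until spare controls still navigate normally afterward.

Question 3. Which outcome would reveal a defect?

Score positions each minute, with darker positions higher, and count worms that never arrive. Subtract the controls' after-minus-before change from that of the RNAi group. A reliably negative answer shows a weakness exposed by stimulation. It does not prove that glia are the cause, since the RNAi may affect other cells.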